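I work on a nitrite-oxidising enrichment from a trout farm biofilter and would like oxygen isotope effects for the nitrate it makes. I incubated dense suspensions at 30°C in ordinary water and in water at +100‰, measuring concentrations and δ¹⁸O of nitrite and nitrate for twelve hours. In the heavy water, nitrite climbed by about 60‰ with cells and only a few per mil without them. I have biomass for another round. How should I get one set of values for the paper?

Spend that biomass on more water levels. Your cells appear to exchange nitrite oxygen rapidly with water. Heavy water magnifies any exchange the model misses, and the fitted isotope effects can absorb the error. A joint fit to your two waters would blend it in while still looking good.

Split each batch among unlabelled, +25, +55 and +100‰ water, in triplicate. In the mass balance, write exchange as k(δwater + εeq − δnitrite), fixing εeq near 12‰ and making k your cell-free rate plus a fitted biological rate.

Fit every bottle alone, then plot each parameter against water δ¹⁸O. Include the combined nitrate term, E = ⅔εoxidation + ⅓εwater, where εwater describes water oxygen incorporation. E can be precise and still biased. Real isotope effects cannot depend on the label, so pool only if the plots are flat.

If they slope, refit at several fixed, shared values of k, and publish any surviving drift as model uncertainty. Favour the unlabelled estimates for farm samples, although even those are not proven unbiased.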